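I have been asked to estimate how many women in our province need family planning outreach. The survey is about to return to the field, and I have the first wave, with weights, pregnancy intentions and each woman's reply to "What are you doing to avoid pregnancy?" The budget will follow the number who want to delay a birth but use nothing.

These replies come from whatever women think to mention, so my nonusers probably include users. Naming methods can uncover substantial modern use, sometimes doubling implant and injectable reports. I expect modern gains to exceed traditional gains under most-effective-method coding, and possibly rival them when all methods count.

I will have interviewers describe every unmentioned method to everyone, ask about the past month and record those answers separately. Then I will calculate weighted need both ways. Experience elsewhere is mixed, so I will pilot this and check insertion and injection dates before budgeting.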